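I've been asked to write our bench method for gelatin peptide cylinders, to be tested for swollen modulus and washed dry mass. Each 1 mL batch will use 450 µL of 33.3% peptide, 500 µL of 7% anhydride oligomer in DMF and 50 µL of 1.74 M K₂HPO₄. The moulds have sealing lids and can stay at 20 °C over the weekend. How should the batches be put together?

Phosphate is known for gelling these mixtures more slowly than an organic base, but with a weekend in sealed moulds that hardly matters.

I'm more interested in the twentyfold dilution of one stock into something that sets. The final concentration tells me little about the first moments, when part of the liquid is exposed to nearly undiluted stock. If that makes anything insoluble, I need it dissolved again before bonds start holding things where they lie.

Here it is the phosphate that gives a white precipitate with peptide, probably by salting it out on contact, and the oligomer that makes the bonds. A quick vortex of all three would give uneven cylinders with a depressed modulus, and we'd record that as normal for the material. I could be tempted to blend peptide and oligomer first and finish with the base, but then any precipitate would be trying to dissolve in a reacting mixture.

Since it clears with enough mixing, I'll give it a step of its own. The method will say to add the full 50 µL of phosphate to the 450 µL of peptide, giving 174 mM phosphate and 30% peptide. It will warn that whiteness is expected, and require at least 30 s of thorough mixing, extended until the liquid is completely clear. The 500 µL of oligomer goes in last, at which point we start the timer, vortex for 5 s and fill the mould without delay.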